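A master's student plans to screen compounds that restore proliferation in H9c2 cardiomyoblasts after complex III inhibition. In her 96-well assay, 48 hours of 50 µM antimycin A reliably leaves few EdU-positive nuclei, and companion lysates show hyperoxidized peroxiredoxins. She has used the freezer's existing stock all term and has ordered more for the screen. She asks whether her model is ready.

She should compare about three antimycin lots, including her old stock and a second supplier's product, before screening anything.

**1. Why are her present results insufficient?**

They all depend on one batch of a fermented mixture. In H9c2 cells, this dose can halt growth with one lot and barely affect it with others, despite matching hyperoxidation. Reliable repeats and an ample dose therefore cannot identify the cause.

**2. What comparison would support her model?**

Each run should include vehicle and dilutions of every lot in the same serum. She should measure oxygen consumption, EdU, Annexin V/7-AAD and doublings, calculated as log2(final nuclei/starting nuclei), keeping the lots separate. Arrest must accompany respiratory blockade with all of them, and ideally with myxothiazol. Division during sustained blockade shows that inhibition alone is not enough.

**3. What should she expect from her new order?**

A different lot may well allow almost normal growth, leaving nothing to rescue. The evidence covers few lots, so she should pilot hers, seeding lightly enough to avoid overconfluence.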